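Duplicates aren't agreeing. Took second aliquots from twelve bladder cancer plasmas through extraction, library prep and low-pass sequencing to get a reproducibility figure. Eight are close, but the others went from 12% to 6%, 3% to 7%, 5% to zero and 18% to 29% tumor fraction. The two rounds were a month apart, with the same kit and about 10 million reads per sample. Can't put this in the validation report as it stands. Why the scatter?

My best bet is that the software chose different fits for similar data. Counting noise at 10 million reads shouldn't turn 18% into 29%, and shifts in both directions argue against a simple batch effect. Assuming you use ichorCNA or similar, roughly twofold jumps are typical of a switch in ploidy or in how many copies a gain represents. That could explain 12% to 6% and 18% to 29%. The other two pairs are near the nominal detection limit of about 3%, where fits are unstable and a weak signal can collapse to zero.

The quickest test is to plot each pair's bin-level log2 ratios against each other. A slope near one means the libraries agree and the fitting is responsible. Compare the selected ploidy, subclonal fraction and runner-up likelihoods, then rerun all 24 with identical settings and the same panel of normals. I'd fix ploidy at 2 and turn off subclones, adding normal starts of 0.95 and 0.99 for the low samples. This trades some accuracy in genome-doubled tumors for consistency.

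If the same gains and losses appear at different amplitudes, the aliquots probably differ. Leukocyte DNA carried over from near the buffy coat dilutes the signal, so look for higher yield and long fragments in the lower sample. A second spin at 16,000 g before freezing helps prevent this. If one profile is simply noisier, check duplication, GC bias and MAD (ideally below 0.15), and remake that library. Different gains and losses altogether call for a genotype check for swaps.

Should it remain unclear, make duplicate libraries from a single extract in one batch to separate extraction from later steps. For the report, show all twelve pairs under one documented analysis rule, alongside the original results, and confirm that rule on fresh replicates. Give precision by tumor fraction range, and use a replicated dilution series to set a quantification limit, which may lie between 5% and 10%. Include healthy plasmas from outside the panel and patient plasmas known to have low burden, since estimates sometimes level off near 5%, where duplicates can agree without measuring tumor DNA.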